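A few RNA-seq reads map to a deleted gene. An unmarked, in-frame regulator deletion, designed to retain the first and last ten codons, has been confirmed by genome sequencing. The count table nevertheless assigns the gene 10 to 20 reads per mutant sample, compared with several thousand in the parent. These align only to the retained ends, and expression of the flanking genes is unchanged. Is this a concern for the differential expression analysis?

No, this is what a clean in-frame deletion should give. The promoter still drives a short transcript containing the retained codons, and the counting software assigns reads overlapping them to the gene. The unchanged flanking genes also argue against polar effects.

Run the analysis as planned, since so few reads will not affect normalization or the results for other genes. The regulator will appear among the most strongly downregulated genes, but that reflects the missing sequence, so leave it off the target list and don't interpret it as autoregulation. A sentence in the methods explaining the residual reads is enough.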